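How much of a measurement is made by the delay before it? Beads coated with antigens for antibody testing drift over weeks of refrigeration, probably because the attached proteins are unstable. Some signals climb and others sink, which defeats a common correction.

Similarly, mouse blood left on ice for two hours can lose most of its plasma arginine, probably through continued enzyme action, and some tubes suffer more than others. In both settings, equal waiting does not guarantee equal change.

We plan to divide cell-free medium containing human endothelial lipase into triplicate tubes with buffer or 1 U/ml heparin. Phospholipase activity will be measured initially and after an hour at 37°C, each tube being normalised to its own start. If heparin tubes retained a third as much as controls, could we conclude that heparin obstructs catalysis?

The enzyme, like the beads and blood, has time to deteriorate, and unequal rates would open a gap that normalising cannot close. Faster loss of working enzyme would then be misread as obstruction.

Heparin is known to have that effect here, though nobody knows how. While blocking the inhibitor ANGPTL3, it reduces the half-life from about 25 minutes to 15, leaving 6% instead of 19% after an hour. That would explain the entire result. Give heparin its own decay curve as the baseline for any inhibition claim, and add it to an incubated control just before reading. An immediate drop would suggest assay interference, whereas a gap requiring incubation would indicate faster inactivation.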